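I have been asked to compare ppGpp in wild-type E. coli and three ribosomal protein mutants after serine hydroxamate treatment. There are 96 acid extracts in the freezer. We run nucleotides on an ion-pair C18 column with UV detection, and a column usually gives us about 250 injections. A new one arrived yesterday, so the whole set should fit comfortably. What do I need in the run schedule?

I can't plan around that lifetime. ppGpp can split after 30–50 injections, probably as divalent metals accumulate, and integrating only its sharp portion would understate my later samples. Solvents remove metals poorly. After confirming pH tolerance, I'll flush with 50 mM EDTA, pH 8.0, every 20–25 injections, rinsing with 5% acetonitrile before and after, then reload the ion-pair reagent. That interval is provisional, so I'll inspect a ppGpp standard every tenth injection. If spiked extracts still quantify poorly, ppGpp and pppGpp get a separate anion-exchange run.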